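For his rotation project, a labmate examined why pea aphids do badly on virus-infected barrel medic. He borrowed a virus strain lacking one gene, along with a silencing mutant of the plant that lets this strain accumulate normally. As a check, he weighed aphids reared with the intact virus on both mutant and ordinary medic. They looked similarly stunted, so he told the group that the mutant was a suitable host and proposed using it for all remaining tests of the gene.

His check cannot validate the mutant. Infection might discourage feeding on ordinary medic yet make the mutant's sap harmful, and the balance would read the same. Such a switch is known from limited work in Arabidopsis, so he must test for it in medic.

I would keep both plant genotypes, each with mock, intact and deletion treatments at verified titers, and add two measurements. The first is time spent ingesting phloem during 12 hours of electrical recording, using about 15 adults per group. The second is nymph growth after removal to healthy ordinary plants, calculated as the change in log weight per day. Each is judged against mocks of the same genotype, handled identically.

Aphids that drink less and then rebound were deterred. Those that drink at least as much and fail to rebound were probably poisoned. Any other pairing is inconclusive, and rebound alone proves little.

He should then see which infection of the mutant matches intact virus in ordinary medic. It could be the deletion strain alone. In that case the gene is not the necessary trigger, and its effect in the mutant is normally latent.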